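Read two yeast protocols hastily, see the same dose of azide, and you would expect the same effect. You would be wrong. Added directly, azide slows particles inside the cells far more than it does after a sugar-free wash, probably by acidifying them more. Why washing protects is unknown. What generalises is that handling before a treatment helps determine the response.

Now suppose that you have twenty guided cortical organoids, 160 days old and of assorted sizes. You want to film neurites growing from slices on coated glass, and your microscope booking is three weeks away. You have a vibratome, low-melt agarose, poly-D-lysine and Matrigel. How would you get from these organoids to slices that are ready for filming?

Notice the gap in that description. The final conditions are specified, but the tissue could spend those three weeks in several ways, and cells do not reset when you move them to a new dish. Your storage choice is like the yeast's wash, and contact with the glass is like the dose.

Which history is best? Yeast won't tell you. You might slice now to spare the centres from necrosis, but slices left floating for even a few days can fail to attach. Perhaps the cut surface heals, though nobody has tested that. You could reach your booking with nothing to film, and blame the coating.

So keep the organoids whole until about five days before filming, and favour the smaller ones. That day, cut at 200–250 µm, give the slices just 1–3 hours in the incubator, and plate them. Don't be put off by dead centres. They tend to fall out, leaving healthy rings that stick and sprout.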